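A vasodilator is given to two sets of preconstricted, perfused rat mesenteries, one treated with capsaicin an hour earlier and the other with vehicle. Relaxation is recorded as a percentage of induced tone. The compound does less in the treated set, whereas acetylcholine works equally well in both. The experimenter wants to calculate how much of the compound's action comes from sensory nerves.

Roughly, relaxation = neural + nitric oxide (NO) + prostanoid + hyperpolarization contributions. Capsaicin removes the first, but the neuropeptide it releases, CGRP, can nearly erase the second. Prostanoids compensate during acetylcholine testing, concealing this. Therefore, vehicle minus capsaicin mixes neural loss with NO loss.

Eliminate both confounding terms in both groups with 100 µM nitro-L-arginine (at least 45 minutes) and 10 µM indomethacin. Match tone and subtract again. A remainder supports nerves, while none fits NO loss or nerves acting through NO. Evidence comes from one laboratory, so check acetylcholine yourself under indomethacin plus 70 mM KCl.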